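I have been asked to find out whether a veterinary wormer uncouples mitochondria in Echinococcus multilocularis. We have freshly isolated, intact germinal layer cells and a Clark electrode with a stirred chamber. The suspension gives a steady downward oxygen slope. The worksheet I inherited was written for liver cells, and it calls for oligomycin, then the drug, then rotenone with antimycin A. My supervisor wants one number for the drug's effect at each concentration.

The worksheet subtracts the last slope from all the others, which only makes sense if the inhibitors stop mitochondrial respiration. These cells can ignore both inhibitors while still responding to FCCP. I could end up subtracting almost everything and dividing by noise.

That observation comes from one laboratory using a Seahorse, but changing the sensor gives me no reason to expect different biology. I will compare the inhibitors with vehicle in my chamber and verify the stocks on liver cells. If only the parasite cells fail to respond, I will drop the addition and the subtraction, leaving the mitochondrial share undetermined.

My number will come from the oxygen consumption rates on either side of the drug addition, with oligomycin already present: (after − before) / before. The earlier rate must comfortably exceed the electrode's own oxygen use in cell-free medium. Drug and FCCP need separate titrations, alongside matched DMSO runs, in at least three independent preparations.

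I will also stain treated cells with TMRE, since faster respiration supports uncoupling only if membrane potential falls too.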